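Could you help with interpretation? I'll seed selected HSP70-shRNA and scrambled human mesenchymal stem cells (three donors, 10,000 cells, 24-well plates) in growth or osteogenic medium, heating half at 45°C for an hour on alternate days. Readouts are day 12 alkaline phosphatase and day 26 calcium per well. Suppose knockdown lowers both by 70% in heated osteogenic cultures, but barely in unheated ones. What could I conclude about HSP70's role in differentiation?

You could conclude that HSP70 helps cultures maintain osteogenic output under repeated heating, but not that it has a role in differentiation itself. Cell loss is a likely explanation for much of the drop.

An hour at 45°C is a severe stress for human cells, and HSP70 is central to surviving it and tolerating the next exposure. Your cultures will receive about six exposures by day 12 and thirteen by day 26. As a rough illustration, losing an extra 18% of cells each time would leave knockdown wells with 30% of the control number by day 12, lowering alkaline phosphatase by 70% with no change per cell. Sparse cultures also mineralize poorly. The unheated wells cannot exclude this, since the survival disadvantage would emerge with heat. They suggest that ordinary differentiation tolerates this degree of knockdown.

Count viable cells in parallel wells, including heated growth-medium cultures, normalize alkaline phosphatase to DNA, and measure osteogenic transcripts. A deficit that persists with milder heating, around 41°C, at comparable viability and density would support a role in differentiation under heat.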